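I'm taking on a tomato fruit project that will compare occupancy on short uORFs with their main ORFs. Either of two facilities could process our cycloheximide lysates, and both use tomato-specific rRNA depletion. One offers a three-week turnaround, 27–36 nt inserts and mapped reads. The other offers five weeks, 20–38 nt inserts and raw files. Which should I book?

Ribosomal RNA contamination would normally drive the choice, but both deplete it with suitable probes. They do draw different boundaries around what counts as signal. When a boundary excludes a real subpopulation, the regions where it congregates look depleted.

For plant ribosomes, that subpopulation leaves 21–25 nt footprints, ascribed to an unfilled A-site and present despite cycloheximide. In Arabidopsis and maize they can be concentrated near starts, so the faster service might lead me to underrate short uORFs. I can't assume that tomato behaves alike, or that the effect is large, when laboratories disagree about it.

I'll book the second facility, since only its 20–38 nt window keeps the reads that can settle this. From the raw files I'll identify short and long classes at stop codons, confirm that both are periodic, and compare their separately normalized profiles near starts and stops. Then I'll set each long-only uORF ratio beside the combined one to see what the narrow cut would have cost.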